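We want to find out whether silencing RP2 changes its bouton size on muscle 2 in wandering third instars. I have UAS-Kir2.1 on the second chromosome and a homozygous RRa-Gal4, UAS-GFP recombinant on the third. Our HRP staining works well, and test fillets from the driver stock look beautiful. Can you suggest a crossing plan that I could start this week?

Ordinarily you would cross driver to effector, but that leaves one driver-GFP chromosome (D), which generally labels only aCC in third instars. RP2 might never be adequately silenced. Two copies add RP2, so supply D from both sides: build Kir/Kir; D/D with double balancers, cross to D/D, and compare Kir/+; D/D larvae with D/D controls. Findings on this dosage effect differ between labs, so first stain your final genotype for GFP and HRP, confirm labeled terminals on muscles 2, 9 and 10, and verify Kir2.1 expression in RP2.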